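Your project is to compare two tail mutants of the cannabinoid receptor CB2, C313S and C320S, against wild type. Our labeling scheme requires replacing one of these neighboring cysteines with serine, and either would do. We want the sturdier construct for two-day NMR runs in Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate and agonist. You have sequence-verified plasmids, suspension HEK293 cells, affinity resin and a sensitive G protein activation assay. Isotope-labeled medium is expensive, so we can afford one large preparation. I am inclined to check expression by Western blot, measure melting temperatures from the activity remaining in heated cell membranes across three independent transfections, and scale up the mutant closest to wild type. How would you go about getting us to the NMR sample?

Either substitution swaps just one sulfur for oxygen outside the transmembrane bundle, so gross misfolding seems unlikely. Expression differences should not distort the melting temperatures much either, provided we normalize each curve to its unheated sample and stay within the assay's linear range. Three transfections will cover ordinary variation.

What matters more is what happens to the receptor after extraction. In membranes, lipids pack around the helices and support helix 8 and the adjoining tail. Cysteines in this region can carry palmitate, so the two mutations may remove different amounts of anchoring. A bilayer could mask that difference, leaving both mutants looking like wild type. In Façade-TEG, native lipids are progressively exchanged for rigid steroid molecules, and a lost contact may become important. Cholesteryl hemisuccinate and agonist will help, but need not help both mutants equally.

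Time adds to the mismatch. Brief heating measures rapid inactivation at high temperature, whereas our sample must resist slow, irreversible unfolding and aggregation. Losing only two percent an hour would leave about 38 percent active after two days. Two constructs with matching membrane melting points could easily differ on that scale, and a Western blot would count dead receptor along with live. The remaining cysteine might also oxidize, though both constructs share that liability, and capping it with a label would largely remove it.

I would therefore choose by survival in detergent. I cannot predict the winner, but I am fairly sure the membrane ranking alone risks wasting our one preparation. We should purify small batches of wild type and both mutants from ordinary medium, including any cysteine modification, and hold them in the final Façade-TEG mixture at the NMR temperature, as near the working concentration as practical. Over 48 hours we would follow G protein activation per amount of starting receptor, keeping detergent carryover equal. The isotope-labeled medium then goes to whichever mutant leaves us the most active receptor at the end of day two.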